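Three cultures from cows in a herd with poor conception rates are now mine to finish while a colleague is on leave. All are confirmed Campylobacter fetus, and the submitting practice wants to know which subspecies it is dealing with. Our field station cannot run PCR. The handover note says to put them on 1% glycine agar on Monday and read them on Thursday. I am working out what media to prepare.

One concentration won't do, because colonies on Thursday could belong to either subspecies. Venerealis, including biovar intermedius, may keep growing through 1.1% glycine, and I could miss a notifiable disease. My media list therefore needs a glycine-free plate plus 1.0, 1.1, 1.2, 1.3 and 1.5%, all in duplicate. Only cultures growing clearly beyond 1.1% qualify as presumptive fetus. Viable ones that stop sooner go for genetic confirmation as suspected venerealis. The dividing line isn't firmly established, so I'll verify it with genetically identified strains of both subspecies and intermedius.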